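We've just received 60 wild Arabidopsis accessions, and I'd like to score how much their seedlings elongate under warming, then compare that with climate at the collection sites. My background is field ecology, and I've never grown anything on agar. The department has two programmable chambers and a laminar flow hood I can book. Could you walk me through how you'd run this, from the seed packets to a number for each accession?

I'd measure hypocotyl length (the stem below the seed leaves) at 20 and 28 °C, which takes about two weeks per run. Practise first with the standard accession Col-0, aiming for at least a doubling, and borrow someone for an afternoon to show you sterile technique. If time allows, grow all accessions together for fresh seed, since parental environment affects seedlings. Many will need six to eight weeks of cold to flower, and the seed needs about two months of dry storage.

Make half-strength Murashige and Skoog medium with 1% agar and no sugar, adjust to pH 5.7, autoclave, and pour square plates in the hood. Sterilise seeds for a minute in 70% ethanol and eight minutes in fivefold diluted household bleach, then rinse five times with sterile water. Pipette them in rows about 5 mm apart, allowing 20 per accession per temperature across two plates. Randomise accessions among plates, seal with micropore tape, and refrigerate in darkness for five to seven days to synchronise germination.

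Stand the plates upright at 20 °C under 16-hour days at about 100 µmol/m²/s. Mark late germinators for exclusion. After four days, move half to 28 °C under matching light, and scan everything four days later with a ruler. Don't skip the cool start, since in long days this bright even Col-0 may barely respond if warmed from germination. Wild accessions may differ, so include a few in your practice run, then keep light, day length and timing fixed. Trace each hypocotyl from root junction to seed leaves in Fiji.

Do three independent rounds, swapping chamber temperatures between rounds and keeping loggers beside the plates. Batches of 20 accessions are manageable, provided you reshuffle them each round, include Col-0 throughout, and don't group them by origin.

Your number is mean log length at 28 °C minus mean log length at 20 °C, averaged over rounds, with a standard error. Keep the raw lengths too, because a short baseline can inflate that ratio. Choose a few climate variables beforehand, ideally for the germination season, and account for relatedness with a kinship matrix if genotypes are available, since neighbouring accessions share both ancestry and climate.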